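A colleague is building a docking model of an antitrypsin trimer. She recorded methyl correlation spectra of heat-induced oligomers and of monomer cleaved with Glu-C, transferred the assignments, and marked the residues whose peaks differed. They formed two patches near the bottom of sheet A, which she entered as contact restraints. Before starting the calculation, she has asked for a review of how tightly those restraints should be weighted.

These restraints should carry no weight until the reference has been replaced. Glu-C cleaves at P5–P4, so her monomer lacks the last four residues of the inserted strand. This alone perturbs two groups of methyls at the bottom of the sheet, by up to roughly 0.3 ppm. A docking program would obediently bury those patches and produce a convincing interface from a feature of the control.

She should prepare monomer cut at P1–P1′. After a pilot, she can incubate bovine chymotrypsin with a 1.5-fold molar amount of antitrypsin overnight at 37 °C, inhibit the enzyme, and separate the products by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl). Only fractions free of complex and uncut protein on SDS-PAGE should be kept. Covalent trapping will consume much of the input, but enough for a two-dimensional spectrum is recoverable.

With buffer and temperature matched, she should recalculate Δδ = √[ΔδH² + (ΔδC/4)²] and delete every restraint whose difference disappears. If none survives, the spectra justify using fully inserted subunits, and their arrangement needs other evidence, such as electron microscopy.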